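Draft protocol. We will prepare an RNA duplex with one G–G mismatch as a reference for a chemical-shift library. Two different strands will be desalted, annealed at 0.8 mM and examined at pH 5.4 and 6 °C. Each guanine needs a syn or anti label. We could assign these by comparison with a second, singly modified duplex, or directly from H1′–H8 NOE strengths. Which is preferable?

Comments. The direct route gives one permanent label to each of two partners that may be interchangeable. Where states interconvert, broadening can erase the very signal that distinguishes them. Here that is the strong syn NOE, so both guanines could enter the library as anti and mislead everyone who uses it.

Faint NOEs and a pair of upfield iminos are consistent with Hoogsteen pairing that flips between syn–anti and anti–syn, leaving one imino bonded and one exposed. Use the second duplex.

1. Take the exchanging pair as the provisional model.
2. Trap one orientation with N1-methylguanosine at the mismatch in one strand.
3. Measure C8 shifts, assigning syn to a resonance roughly 4 ppm downfield of helical anti values.
4. Relate the result to the unmodified duplex only if the syn imino disappears and the others hold nearly still.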